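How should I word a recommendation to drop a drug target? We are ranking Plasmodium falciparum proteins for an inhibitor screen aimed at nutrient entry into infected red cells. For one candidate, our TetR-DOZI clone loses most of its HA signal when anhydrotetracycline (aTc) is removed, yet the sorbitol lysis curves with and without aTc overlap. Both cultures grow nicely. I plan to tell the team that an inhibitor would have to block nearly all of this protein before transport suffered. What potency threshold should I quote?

Hold off on any threshold until you have compared both cultures with the unmodified parent. Your argument assumes that the clone transports normally on aTc. Incomplete restoration of translation, the tag or drug selection could already have lowered its permeability, and a shared defect cancels when you compare the arms. Rich medium can support good growth despite poor transport, so you could be discarding a useful target.

1. Assay parent and clone, each with and without aTc, at matched stages. If you selected with blasticidin S, first allow about four weeks without it, because it can suppress permeability.

2. Express absolute permeability as P = 1/(lysis half-time).

3. Calculate B = P(clone, +aTc)/P(parent, +aTc), then W = P(clone, −aTc)/P(clone, +aTc). Provided aTc leaves the parent unaffected, B × W is the fraction of normal transport remaining. Give confidence intervals for all three.

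4. Blot both lines with an antibody against the native protein. The parent has no HA tag, so your present blot cannot relate either arm to normal abundance.

5. Read the ratios together. If both are near one, residual protein may suffice, or the protein may be redundant or uninvolved. If B is low and W is near one, both arms are impaired, and you have no evidence of spare capacity.

6. Follow up a low B with independent clones, a tag-only control and an aTc titration. Failure to rescue settles nothing, since toxicity may limit the dose.

7. Resolve the flat result with a knockout, inducible if necessary. Check whether paralogue expression has risen during prolonged knockdown. If an allele-specific inhibitor exists, continued sensitivity after depletion indicates that leftover protein still contributes.

Before using growth in your ranking, retest it at more physiological nutrient levels, about 11 μM isoleucine and 3 μM hypoxanthine. For now, list the candidate as unresolved.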